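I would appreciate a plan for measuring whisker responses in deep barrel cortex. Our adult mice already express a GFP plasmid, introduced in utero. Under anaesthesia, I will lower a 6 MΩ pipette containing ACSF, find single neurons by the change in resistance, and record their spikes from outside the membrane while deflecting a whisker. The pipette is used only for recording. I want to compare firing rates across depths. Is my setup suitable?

Fill your pipettes with filtered ACSF, just as you intended. It is a standard solution for loose-patch recording and matches the fluid around an intact neuron.

The choice becomes a problem when a pipette must electroporate plasmid into a single neuron in mouse brain. ACSF can then give healthy-looking contacts with no later expression, and potassium gluconate internal solution is preferred. Your plasmid was delivered before birth and your pipette only records, so there is no delivery step to fail.

Pass through the surface under positive pressure, reduce it at the target depth, and advance in small steps. When resistance climbs steadily, release the pressure and let the recording settle. Accept units with a stable, well-isolated waveform, and discard those showing injury discharge.

For each neuron, note the depth, collect a baseline, and present the same series of whisker deflections. Subtract spontaneous firing from the evoked rate, then compare depths while accounting for cells that came from the same mouse. Remember that selecting cells by their spikes will underrepresent very quiet neurons.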